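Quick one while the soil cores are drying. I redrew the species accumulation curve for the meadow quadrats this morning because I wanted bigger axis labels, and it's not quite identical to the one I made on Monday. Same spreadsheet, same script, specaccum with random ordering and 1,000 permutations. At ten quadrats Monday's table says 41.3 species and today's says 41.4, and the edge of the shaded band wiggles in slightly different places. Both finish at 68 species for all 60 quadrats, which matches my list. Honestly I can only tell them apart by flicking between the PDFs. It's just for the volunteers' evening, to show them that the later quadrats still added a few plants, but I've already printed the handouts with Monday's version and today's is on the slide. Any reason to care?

No, there's no reason to care, so keep both the handouts and the slide. Each run of specaccum draws a fresh 1,000 random orderings of your quadrats, so the mean and the band shift very slightly. Both finish at 68 because order no longer matters once all 60 quadrats are included.

For identical redraws in future, put set.seed(1) just before the specaccum call, or use method = "exact", which calculates the curve without shuffling.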